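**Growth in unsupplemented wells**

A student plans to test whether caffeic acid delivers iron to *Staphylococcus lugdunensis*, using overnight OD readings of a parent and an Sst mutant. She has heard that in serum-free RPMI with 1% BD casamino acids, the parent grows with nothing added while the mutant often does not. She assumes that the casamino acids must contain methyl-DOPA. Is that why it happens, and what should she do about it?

At ordinary RPMI pH, the parent does grow unaided, and it does so by importing iron through Sst. The mutant fails for lack of that iron, and either FeCl₃ or restoration of the *sst-1* genes brings its growth back.

Her explanation goes beyond what is known, however. The carrier is probably a catechol-like impurity in the casamino acids, perhaps a relative of methyl-DOPA, but it could come from RPMI or from the cells' own metabolism.

She need not identify it to remove its effect, which would otherwise mask a benefit from caffeic acid or be mistaken for one. With 0.05% heat-inactivated horse serum, neither strain grows unaided, and 50 µM norepinephrine rescues the parent only. She should titrate around that serum level with a single lot of casamino acids, requiring empty no-ligand wells, growth of both strains in excess iron, and selective rescue by norepinephrine.

She should then subtract each strain's untreated OD from its OD with caffeic acid, and accept delivery through Sst if the increase is confined to the parent.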